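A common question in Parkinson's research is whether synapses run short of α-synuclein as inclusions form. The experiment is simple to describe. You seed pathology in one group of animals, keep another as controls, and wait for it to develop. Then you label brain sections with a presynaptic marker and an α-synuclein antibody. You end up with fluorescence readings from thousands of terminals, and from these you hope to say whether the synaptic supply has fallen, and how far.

Make the measurement with two antibodies that bind far apart, at least one of them outside the fibril core. If your usual choice is Syn1, at residues 91–99, add one against the C-terminal tail. Fluorescence reports accessible epitope, and aggregation may cover the Syn1 site without removing any protein. Discarding pSer129-positive terminals does not exclude that possibility.

Give each antibody its own adjacent section series from every animal. Let the presynaptic marker alone define the terminals, subtract background, and take one mean per animal. Now compute 100 × (1 − seeded mean / control mean) twice, once per antibody. If both fall, you have support for depletion.

Put those two intensity losses ahead of any count of positive terminals. Moderate dimming can carry many terminals across a cutoff, and the drop in positives can differ severalfold between antibodies. Loss seen by only one should be described as possible masking.

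The evidence for masking is limited, and the tail can itself be truncated. Test your own result by comparing labeling in controls and moving the cutoffs.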